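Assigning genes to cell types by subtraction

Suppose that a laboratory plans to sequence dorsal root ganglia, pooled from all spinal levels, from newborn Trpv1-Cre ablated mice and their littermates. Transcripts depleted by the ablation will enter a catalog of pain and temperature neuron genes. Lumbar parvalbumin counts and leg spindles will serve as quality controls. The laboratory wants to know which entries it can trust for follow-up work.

Establish which cells the driver reaches before assigning any gene. Trpv1-Cre also recombines in some back muscle proprioceptors, so their transcripts could enter the catalog while both quality controls look normal. In newborn Ai14 crosses, look for labeled parvalbumin neurons in thoracic and lumbar ganglia, and labeled VGLUT1 boutons in both motor columns. If these are present, begin by comparing erector spinae endings, median column boutons and T6-T9 counts between ablated pups and littermates. Normal totals alone do not exclude loss. Call the depleted transcripts Trpv1-lineage candidates, and localize each by in situ hybridization before following it up.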